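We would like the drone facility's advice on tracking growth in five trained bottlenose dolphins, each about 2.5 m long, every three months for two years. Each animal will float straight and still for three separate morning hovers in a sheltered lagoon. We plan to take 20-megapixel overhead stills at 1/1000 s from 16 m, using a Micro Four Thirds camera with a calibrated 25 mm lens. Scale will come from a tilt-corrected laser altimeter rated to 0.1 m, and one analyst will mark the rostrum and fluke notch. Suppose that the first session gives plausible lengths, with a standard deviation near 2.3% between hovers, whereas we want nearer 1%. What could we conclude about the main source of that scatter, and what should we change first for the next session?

Your scatter corresponds to 0.023 × 250 cm, or nearly 6 cm. With a sensor about 17.3 mm and 5,200 pixels wide, each pixel covers (17.3/5,200) × (16,000/25) = 2.1 mm, so resolution is unlikely to explain it. The fast shutter, calibrated lens and single analyst largely dispose of blur, distortion and observer differences.

Bending is an obvious suspect, but your animals float straight and still. Even a 5° pitch shortens them by only 1 − cos 5° = 0.4%. Ripples or a drooping fluke could shift the landmarks, although sheltered water and trained stationing make errors of 6 cm less likely.

The altimeter seems to be cleared too, since 0.1/16 is about 0.6%. However, that assumes its rating holds over a lagoon. Calm water can reflect the beam away from the receiver, and clear water can give returns from below the surface. Tilt correction fixes neither. Height errors of 0.023 × 16 = 0.37 m would produce all your scatter while leaving the mean lengths plausible, and nothing you describe excludes them.

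The first session therefore could not identify the source, though it would leave scale as my leading suspect. Flying lower would help only with certain errors, and could disturb the animals without revealing the cause.

I would first float a rigid, measured bar about 2.5 m long beside each dolphin, level with its landmarks, keeping everything else unchanged. Calculate each length from the same photograph twice, scaling once by the bar and once by the altimeter. If the scatter falls with the bar, adopt it for the study. If it persists, posture or landmark visibility is the likely cause.

I expect the bar to bring you nearer 1%, but I am only moderately confident until you have that comparison.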